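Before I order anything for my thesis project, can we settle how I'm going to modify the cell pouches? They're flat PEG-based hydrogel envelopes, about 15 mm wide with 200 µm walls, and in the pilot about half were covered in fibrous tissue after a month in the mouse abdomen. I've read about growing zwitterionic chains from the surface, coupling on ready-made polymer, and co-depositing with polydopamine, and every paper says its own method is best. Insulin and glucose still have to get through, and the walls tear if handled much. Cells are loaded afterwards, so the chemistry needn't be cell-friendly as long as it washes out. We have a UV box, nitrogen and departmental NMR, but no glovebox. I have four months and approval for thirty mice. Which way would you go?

I'd couple on ready-made polymer. You can check it by NMR beforehand, the pouches sit undisturbed in buffer, and attachment is self-limiting, so it's unlikely to block transport.

Buy or make an MPC copolymer of about 20 to 50 kDa with roughly 10% carboxyl groups, and include a few mole percent of an amine-bearing monomer compatible with your gel's crosslinking. Activate 10 mg/mL polymer with 20 mM each of EDC and sulfo-NHS in MES at pH 6 for 15 minutes, raise to pH 7.4, and soak the pouches overnight. Wash for three days. Keep each pouch in a mesh cassette throughout to prevent tearing.

If you can't change the gel recipe, use polydopamine co-deposition, though exposed polydopamine can attract proteins. Surface growth gives denser brushes and needs no glovebox, but troubleshooting could consume your four months. If you do try it, limit chains to about ten units with free initiator, since micrometre-thick brushes can roughen a gel and worsen fibrosis despite wetting perfectly.

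Spend six weeks confirming attachment, lower fibrinogen adsorption, no added roughness, intact seams, and glucose and insulin permeability close to uncoated walls. Switch methods at week three if attachment fails. Check endotoxin and smooth the edges too, since either could explain the patchy pilot.

Then use four mice for a handling pilot and thirteen per group for a month, coated against uncoated, scoring percentage overgrowth blind. That's more sensitive than counting covered pouches.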